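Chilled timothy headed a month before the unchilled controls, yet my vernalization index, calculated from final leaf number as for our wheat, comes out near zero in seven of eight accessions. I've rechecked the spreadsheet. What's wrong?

Probably nothing is wrong with the calculation, but the wheat index is a poor guide in timothy. It assumes that cold brings flowering forward by reducing the number of leaves formed. In timothy, final leaf number often stays flat even when cold greatly advances heading or is required for it, so an index near zero cannot show that an accession is unresponsive. Judge the response by heading.

To size that response, allow for any head start that the chilled plants gained from growing in the cold. Ten weeks at 5 °C is about 350 degree days above zero, or roughly 18 days at 20 °C. Recalculate heading in degree days from sowing, and compare leaf stage at transfer if you have it. Call an accession unresponsive only if unchilled plants then head as quickly and completely as chilled ones.

If you also want to use the leaf counts, check them. Timothy's early leaves wither and the main shoot is easily lost among tillers, so you may have counted different shoots. Plotting leaf number against thermal time will show whether chilled plants produced leaves faster or headed sooner after the last one.

For now, report thermal time to heading and percentage heading, including plants that never headed, with leaf number as a separate trait. State the daylength, because northern types can require cold at 16 hours yet head without it at 20. Next time, use 16 hour days, match leaf stage at transfer and score the share of main and side tillers that form heads, since stems can elongate without flowering. If you keep counting leaves, ring the main shoot and mark every third leaf.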